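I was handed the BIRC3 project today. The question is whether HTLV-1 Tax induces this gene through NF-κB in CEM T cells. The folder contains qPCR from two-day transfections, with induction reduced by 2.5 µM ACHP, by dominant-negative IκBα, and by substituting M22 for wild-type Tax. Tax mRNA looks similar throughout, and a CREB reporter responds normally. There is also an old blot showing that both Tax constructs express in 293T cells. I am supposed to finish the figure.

What I cannot find is Tax protein measured in the CEM cultures. NF-κB activity sustains that protein in T cells, so all three manipulations could have lowered BIRC3 by removing its inducer. Three tests with one shared bias do not confirm each other.

Do the existing controls help? Steady mRNA says nothing about protein turnover. A CREB reporter can look normal with little Tax present. Mutants can express well in 293T cells and still be barely detectable in T cells. On the other hand, reports from different labs conflict and the degradation mechanism is unknown, so I have to check our cells before assuming any loss.

First, I will repeat all the conditions and take protein and RNA from the same flasks at the same time. I will quantify Tax on a western blot within its linear range. If it holds steady, the original interpretation is free of this problem.

Second, I will measure Tax mRNA again. If protein drops more than message, I will suspect a post-transcriptional effect and test stability by cycloheximide chase.

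Third, if Tax drops, I need to know what that smaller amount does with NF-κB intact. I will dilute the wild-type plasmid with empty vector, holding total DNA fixed, and graph BIRC3 induction against Tax protein in untreated cells. This is the essential control, since dividing by band intensity would assume a straight-line response.

Fourth, I will calculate retained induction as (observed fold change − 1) / (expected fold change at matched Tax − 1). A value around one would mean that losing Tax is explanation enough. A much smaller value would support a further requirement for NF-κB. If M22 is so scarce that equally scarce wild type hardly induces BIRC3, I must call that comparison uninformative.

Fifth, I will collect early ACHP time points to see whether nascent BIRC3 RNA falls ahead of Tax.

My draft legend will say that induction was reduced, and that diminished signaling, diminished Tax protein, or both may be responsible.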